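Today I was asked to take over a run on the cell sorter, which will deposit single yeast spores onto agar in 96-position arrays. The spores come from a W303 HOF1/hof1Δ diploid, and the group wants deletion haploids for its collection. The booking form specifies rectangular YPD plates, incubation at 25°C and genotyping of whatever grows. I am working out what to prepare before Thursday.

An array shows only the spores that its agar lets live. At 25°C, YPD kills W303 hof1Δ spores, while synthetic glucose medium supports most of them, however they reach the plate. Cool incubation alone would therefore leave me genotyping wild types. I will change the order to nonselective synthetic complete plates, with all of W303's required supplements, and sort directly onto those. After growth at 25°C, mutant colonies divided by wild-type colonies should approach one. Patches and freezer cultures must stay on synthetic medium too, since rich medium harms established mutants.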